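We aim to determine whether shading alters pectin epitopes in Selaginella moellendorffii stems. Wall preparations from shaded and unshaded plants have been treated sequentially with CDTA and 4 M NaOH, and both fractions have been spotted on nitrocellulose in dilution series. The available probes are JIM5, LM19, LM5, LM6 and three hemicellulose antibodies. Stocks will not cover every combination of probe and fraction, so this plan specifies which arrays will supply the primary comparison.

The usual first choice would be to reserve the pectin probes for CDTA. In this spikemoss, that would miss most of their signal, because the epitopes are released mainly by alkali. We will therefore apply JIM5, LM19, LM5 and LM6 to NaOH arrays first, adding CDTA as stocks permit. JIM5 stays because it can detect homogalacturonan even after 4 M NaOH has removed esters, and LM19 will reveal what it misses. Light treatments will be compared within each fraction, using unsaturated spots that represent equal starting wall mass.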